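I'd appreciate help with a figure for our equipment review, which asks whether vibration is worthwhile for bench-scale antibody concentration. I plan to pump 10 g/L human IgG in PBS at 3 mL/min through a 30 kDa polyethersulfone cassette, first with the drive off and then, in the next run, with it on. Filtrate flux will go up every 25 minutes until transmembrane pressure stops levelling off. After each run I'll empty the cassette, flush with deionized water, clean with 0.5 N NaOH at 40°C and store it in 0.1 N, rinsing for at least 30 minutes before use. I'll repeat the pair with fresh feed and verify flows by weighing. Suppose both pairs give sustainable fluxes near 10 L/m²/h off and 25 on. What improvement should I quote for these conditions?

Because the vibrated run always comes second, a change in the reused membrane could be credited to the drive. Leftover protein would tend to penalise that run, whereas caustic damage might favour it by opening the pores. To explain your result, though, cleaning would have to raise sustainable flux 2.5-fold, reverse that effect for the next unvibrated run, and then raise it again. The return to 10 L/m²/h in your second pair argues strongly against such drift. Polyethersulfone also tolerates this cleaning well, and sustainable flux with retained IgG depends mainly on how quickly protein moves away from the surface, which is what vibration improves.

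Step size limits the precision. If each threshold were uncertain by 1 to 2 L/m²/h, the ratio could lie between roughly two and three, which would leave the conclusion intact.

Quote about a 2.5-fold sustainable flux, or a 150% increase, from 10 to 25 L/m²/h. State that this is for 10 g/L human IgG in PBS, fed at 3 mL/min to a 30 kDa polyethersulfone cassette, and give the vibration settings, flux increment and 25-minute stability criterion alongside it.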